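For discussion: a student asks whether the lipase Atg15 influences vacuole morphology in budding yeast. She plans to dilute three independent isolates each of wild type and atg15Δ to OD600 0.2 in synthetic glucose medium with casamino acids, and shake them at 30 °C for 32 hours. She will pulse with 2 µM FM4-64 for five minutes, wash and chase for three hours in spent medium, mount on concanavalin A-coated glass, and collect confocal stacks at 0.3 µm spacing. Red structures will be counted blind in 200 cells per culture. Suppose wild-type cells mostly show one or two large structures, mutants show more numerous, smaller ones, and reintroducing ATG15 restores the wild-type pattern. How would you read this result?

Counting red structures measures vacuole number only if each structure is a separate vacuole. FM4-64 passes from the plasma membrane through endosomes before reaching the vacuole, so an unfinished chase also produces many small red structures. The comparison thus assumes that three hours completes delivery in both strains. About half an hour suffices in log phase, but cultures grown for 32 hours are entering stationary phase, and their transport rate has not been checked.

Three hours sounds generous, and Atg15's role as a lipase gives no clear reason to expect slower transport. What happens here has been observed experimentally and cannot be inferred from that role. Delivery slows severalfold in early stationary phase, so wild type needs roughly the whole chase. Cells lacking Atg15 lag further, and many still show surface and punctate signal at three hours. The delay is unexplained and only qualitatively described, but it could produce this very result with normal vacuoles. Rescue ties the difference to ATG15 without showing whether shape or delivery was restored, and blind counting cannot tell them apart either.

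The result does not yet establish fragmentation. She should locate vacuoles by transmitted light and compare chases of three, four and five hours in both strains, staggering pulses so that all are imaged at the same culture age. Puncta giving way to one or two rims would indicate delayed delivery. If mutant labelling stays incomplete, the count should come from transmitted light.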